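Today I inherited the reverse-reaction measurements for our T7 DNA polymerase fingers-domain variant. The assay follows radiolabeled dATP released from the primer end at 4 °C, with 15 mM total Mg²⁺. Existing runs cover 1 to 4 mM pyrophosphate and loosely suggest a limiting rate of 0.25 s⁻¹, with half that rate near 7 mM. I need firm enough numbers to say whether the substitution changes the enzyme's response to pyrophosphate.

I need to reach about 14 mM, nearly three times what stays dissolved with magnesium. Can I finish before it precipitates? Using k = kmax[PPi]/(Kd,app + [PPi]), I expect 0.17 s⁻¹ there, or a four-second half-life. Twenty seconds should suffice, and fresh mixtures last around thirty. That allowance is only approximate, so a turbidity test comes first.

Mixing order decides everything. Pyrophosphate goes into the enzyme–DNA tube with no metal, provided the variant does not bind it that way. Magnesium starts the clock, accompanied by 20 µM unlabeled dATP to prevent relabeling and continued primer shortening.

A free-magnesium calculation will look alarming at my top concentration. Still, I will leave the rates unscaled, because slow nucleotide release probably masks a moderate loss of chemical speed. The substitution could have made chemistry limiting, though. If early rates sag below the hyperbola, I will repeat with more Mg²⁺. If only the tails stall, I will suspect precipitation.

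A shifted Kd,app could also reflect altered translocation, so any claim about intrinsic affinity must await a global fit with forward data.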